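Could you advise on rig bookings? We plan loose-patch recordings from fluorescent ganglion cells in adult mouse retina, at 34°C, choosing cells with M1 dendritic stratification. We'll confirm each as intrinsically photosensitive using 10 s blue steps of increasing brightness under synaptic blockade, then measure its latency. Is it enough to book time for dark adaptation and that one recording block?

That depends on whether your test demands more of a cell than the property you're confirming. Yours requires melanopsin to produce spikes unaided, and any such added demand loses real positives that can't meet it.

In array surveys, blockade can find only about a third of putative photosensitive cells, probably because weak melanopsin currents merely adjust synaptically driven firing. Labs differ on this, so anyone counting all subtypes should check by also accepting cells that pass a drug-free comparison of cone-matched, rod-saturating spectra.

That loss needs weakly responding subtypes among the cells of interest, however, and you're selecting M1 cells by anatomy. Their large melanopsin currents are well known to drive spikes without synaptic help. Book the single block. Dark-adapt, wash in the blockers, confirm that fast synaptic responses have gone, and run your steps.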